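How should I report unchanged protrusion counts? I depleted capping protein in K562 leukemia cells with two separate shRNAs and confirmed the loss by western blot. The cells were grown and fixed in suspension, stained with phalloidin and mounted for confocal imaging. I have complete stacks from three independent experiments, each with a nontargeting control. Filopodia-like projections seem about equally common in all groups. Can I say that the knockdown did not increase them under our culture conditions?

Counts like these come from preserving a cell at one instant and labeling its actin, so they reflect both the perturbation and the cell's surroundings at fixation. Those surroundings can mislead when cells are spread on a strongly adhesive coating. Capping protein knockout fibroblasts on fibronectin, for instance, develop excess stress fibers and focal adhesions, and need a weaker surface to reveal their filopodia.

Your cells were grown and fixed in suspension. They had no substrate to grip, so there is no adhesion to weaken and no reason to add a coating series. Go ahead with the ordinary comparison.

1. Check that acquisition settings match between groups and that the phalloidin signal is not saturated. Losing capping protein can raise the amount of filamentous actin considerably.
2. Code the file names so that you score without knowing the treatment. Choose intact, separate cells by a rule set in advance.
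3. Count projections through each entire stack, since a round cell carries them at every height. Apply one definition throughout, and measure length in three dimensions from the cell surface to the tip.
4. Average number and length per cell for each group within each experiment. Keep the two shRNAs separate so that you can see whether they agree.
5. Subtract the matching control mean from each knockdown mean. Report the average difference and its confidence interval, treating the independent experiments as your replicates.

If the differences sit near zero and the intervals exclude an increase you would care about, your reading stands. Wide intervals would mean that you need more replicates. You can then write that you detected no increase in filopodia-like projections in suspended K562 cells at the depletion achieved. Include the blot, so that readers can see how much protein remained.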